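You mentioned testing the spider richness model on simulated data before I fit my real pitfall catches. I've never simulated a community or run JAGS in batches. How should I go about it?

Start by simulating one community with a known species total and fitting it with exactly the model you plan to use. The simComm function in AHMbook generates suitable detection data. Match your real numbers of sites and trapping periods, and choose plausible values, perhaps 80 species, mean occupancy of 0.3 and mean detection of 0.2, with standard deviations of 1 on the logit scale.

Drop the species that were never caught, then add all-zero histories up to about twice the true total. Fit with jagsUI, trying three chains of 20,000 iterations, 5,000 burn-in and parallel = TRUE. Initialise occupancy states and inclusion indicators at 1 to avoid "node inconsistent with parents" errors. Check the traces, and add more histories if richness presses against the ceiling.

Once that works, wrap it in a function that takes a seed and returns true, observed and estimated richness, the interval and R-hat. Loop over seeds, using try() and saving each result with saveRDS(), so one failure doesn't lose the batch. Time five runs before launching 100. If you use a Beta(0.001, 1) inclusion prior, runs that caught nearly every species can give a very high R-hat for richness because the indicators mix slowly. Longer chains may not help, so flag those runs and check their traces and community parameters separately.

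Look for little bias, usefully narrow intervals, and roughly 90 to 99 of the 100 nominal 95% intervals containing the truth. Then repeat with lower, more variable detection, which is realistic for pitfalls. If estimates become unusable, restrict the model to recorded species and report Chao2 as a lower bound.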